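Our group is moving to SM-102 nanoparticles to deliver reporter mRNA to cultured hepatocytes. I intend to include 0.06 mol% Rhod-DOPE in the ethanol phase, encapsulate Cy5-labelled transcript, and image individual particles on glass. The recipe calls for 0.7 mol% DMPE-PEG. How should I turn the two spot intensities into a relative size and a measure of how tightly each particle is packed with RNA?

Start by treating rhodamine as a measure of volume, and confirm that in your formulation. Relative radius is then (I/I_median)^(1/3), where I is rhodamine brightness, and Cy5/rhodamine measures packing.

A phospholipid dye looks like a surface marker, but in MC3 mRNA particles premixed Rhod-DOPE scales roughly with radius cubed, leaving the cargo-to-rhodamine ratio almost flat across sizes. Square-root sizing there inflates a twofold radius difference to nearly threefold. Whether SM-102 behaves the same way is unproven.

For the check, correct for bleed-through and any evanescent decay, set aside spots with very little Cy5, and plot log rhodamine against log Cy5. With uniform loading, a slope near 1 indicates volume and about 2/3 indicates surface. If loading may vary with size, compare against an independent scattering radius.

Should you need area, the first thing to try is exchanging 0.35 mol% of plain DMPE-PEG for Atto-488-DMPE-PEG, checked the same way. Run the plot on your first batch, and adopt cube-root sizing if it supports volume.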